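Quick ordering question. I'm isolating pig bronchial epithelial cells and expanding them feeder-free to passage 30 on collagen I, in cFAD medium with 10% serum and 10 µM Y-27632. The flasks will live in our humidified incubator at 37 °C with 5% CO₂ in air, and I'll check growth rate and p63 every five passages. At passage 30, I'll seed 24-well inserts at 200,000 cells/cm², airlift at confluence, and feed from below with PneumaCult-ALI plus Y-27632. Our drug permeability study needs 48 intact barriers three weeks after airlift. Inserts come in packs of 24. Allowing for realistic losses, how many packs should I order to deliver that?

Two packs leave no room for a single scratched membrane. If I lose 15 to 25% of inserts to handling, edge leaks and uneven seeding, 72 should give about 54 to 61 barriers. But that arithmetic treats failures as independent, and every insert here shares the same cells.

Is anything wrong with the insert conditions? Seeding at 200,000 cells/cm² should give prompt confluence, and 72 inserts of 0.33 cm² need only about five million cells. PneumaCult-ALI is a reasonable medium for pig airway. Continued Y-27632 could affect junctions and differentiation, but I see no strong reason to expect it alone to destroy the barrier.

Passage 30 bothers me more. That could mean around a hundred doublings in serum, without feeders and at atmospheric oxygen, with selection throughout for proliferation on collagen. Nothing selects for the ability to differentiate and stay sealed under air. Growth rate and p63 would not warn me, because cells can remain dividing and basal after losing that ability. They might even reach confluence normally, then thin or open holes during the three weeks after airlift.

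Such a failure would affect most of the batch together, so a fourth or fifth pack would buy little protection. Nor does the study need that much expansion, since five million cells should be available by passage two or three.

I would order three packs, but seed them with cells at passage two or three, frozen then if the study must wait. I am fairly confident that will deliver 48 barriers. Batch-wide failure at passage 30 is unproven for these cells, but the risk is substantial enough that I would not count on any number of packs delivering them.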